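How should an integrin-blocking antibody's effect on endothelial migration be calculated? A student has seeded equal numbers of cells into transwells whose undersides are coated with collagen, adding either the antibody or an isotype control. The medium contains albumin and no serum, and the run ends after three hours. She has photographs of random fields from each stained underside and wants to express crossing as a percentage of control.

Divide the treated mean underside count by the control mean and multiply by 100. This follows from tracing where cells go.

Apart from division and death, every cell that crosses either remains underneath the membrane or leaves for the lower well. Writing these populations as U and D gives crossing C = U + D. The second term builds up as arrivals detach. It matters chiefly over a day or more, especially with serum in the upper chamber or altered adhesion, and must then be counted.

This antibody does target adhesion, but three serum-free hours leave little opportunity for cells to traverse a pore, spread on collagen and then release. It is reasonable to take C ≈ U.

If m is the mean count per field, A the membrane area and a the field area, then U = mA/a. Identical inserts and optics make A/a cancel between groups. The percentage is therefore 100 × m(treated)/m(control). Calculate it for each independent experiment and report the average with its uncertainty.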